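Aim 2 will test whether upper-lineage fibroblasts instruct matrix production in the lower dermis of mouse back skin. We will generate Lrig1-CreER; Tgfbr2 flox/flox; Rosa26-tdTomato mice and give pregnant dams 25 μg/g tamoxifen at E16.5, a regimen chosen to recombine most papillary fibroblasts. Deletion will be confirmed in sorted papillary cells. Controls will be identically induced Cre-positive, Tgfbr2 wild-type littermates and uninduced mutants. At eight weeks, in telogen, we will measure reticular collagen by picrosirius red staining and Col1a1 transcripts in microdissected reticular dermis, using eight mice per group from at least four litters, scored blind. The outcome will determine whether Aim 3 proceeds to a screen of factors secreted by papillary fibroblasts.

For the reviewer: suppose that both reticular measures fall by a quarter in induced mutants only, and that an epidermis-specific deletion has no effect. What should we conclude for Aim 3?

A fall confined to induced mutants would be good evidence that Tgfbr2 deletion is responsible. Prenatal tamoxifen has hormonal effects, and the CreER insertion disrupts one copy of Lrig1, itself a regulator of growth factor signaling, but the induced Cre-positive littermates share both. Uninduced mutants account for leaky recombination and the floxed allele, while sampling in telogen removes the main hair cycle effect.

The unresolved matter is where the deletion acts. The epidermal result makes keratinocytes an unlikely explanation, but Lrig1 is also expressed in stem and progenitor cells of the intestine, stomach and nervous system, among other sites. Tamoxifen given to the dam reaches the whole embryo, and recombined stem cells can supply mutant tissue for life. Loss of TGF-beta signaling in the gut, for example, could disturb barrier function, provoke inflammation or impair growth. Dermal collagen synthesis is sensitive to nutrition and systemic illness, so eight weeks of even mild disease could plausibly lower both measures by a quarter. That would occur only in induced mutants and would be absent after epidermal deletion, exactly as supposed. Confirming deletion in sorted papillary cells does not separate these explanations.

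There is also a local alternative. Some fibroblasts recombined at E16.5 may leave descendants in the reticular dermis, where receptor loss would directly reduce their own collagen production. The tdTomato allele could reveal this, but the proposal does not use it for that purpose.

I would conclude that Tgfbr2 in some Lrig1-lineage population, probably outside the epidermis, is needed for normal reticular collagen. Papillary instruction remains plausible, but I am confident that this result would not establish it, much less show that the signal is secreted. Aim 3 should wait until the deficit is reproduced with deletion confined to skin, for example by grafting induced mutant and control newborn skin onto healthy hosts. The screen would be justified if the deficit persists there, in reticular dermis that is essentially free of tdTomato-positive fibroblasts.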